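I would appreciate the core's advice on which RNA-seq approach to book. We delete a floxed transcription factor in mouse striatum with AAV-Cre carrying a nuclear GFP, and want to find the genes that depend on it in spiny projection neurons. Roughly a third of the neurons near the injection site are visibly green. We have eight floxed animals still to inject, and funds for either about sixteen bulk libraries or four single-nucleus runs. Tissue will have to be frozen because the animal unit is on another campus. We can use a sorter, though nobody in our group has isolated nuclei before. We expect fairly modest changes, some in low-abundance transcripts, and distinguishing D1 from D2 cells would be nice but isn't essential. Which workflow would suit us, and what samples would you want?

Book bulk RNA-seq on sorted GFP-positive nuclei. Sorting avoids dilution by untransduced cells, and replicated bulk libraries suit modest, low-abundance changes. Choose single-nucleus sequencing only if separating D1 from D2 becomes essential.

Inject each animal with Cre-GFP on one side and titre-matched, nuclear GFP-tagged inactive Cre on the other, alternating sides. After three to four weeks, snap-freeze striatal punches individually and send all sixteen on dry ice.

Sort GFP-positive, NeuN-positive singlets, which will be roughly 95 percent spiny projection neurons. Aim for 10,000 or more nuclei per sample, low-input total RNA libraries and about 40 million read pairs each, processing pairs together.

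Practise on spare injected tissue first, using RNase inhibitor, and confirm deletion and GFP retention. Soluble nuclear GFP can leak out, in which case use H2B- or KASH-tagged GFP.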